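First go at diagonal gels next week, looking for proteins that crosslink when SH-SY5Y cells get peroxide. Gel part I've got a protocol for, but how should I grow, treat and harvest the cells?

I'd use undifferentiated cells, treat briefly in a pyruvate-free buffer, and block thiols with NEM before lysis. Grow them in DMEM/F12 with 10% FBS to 70 to 80% confluence, keeping passage number low and consistent, and feed them the day before. One 10 cm dish per condition should cover the 100 to 200 µg you'll want per gel. SH-SY5Y lift easily, so pipette down the wall and consider poly-D-lysine coating.

DMEM/F12 has about 17.5 mM glucose, and growth in high glucose can hide some peroxide-induced disulfides even if you treat in buffer, probably by supplying NADPH for their reduction. This may not apply to SH-SY5Y, so move a few dishes to low-glucose (5.6 mM) medium now and compare, with an untreated control for each medium.

Rinse once with warm HBSS containing calcium, magnesium and glucose, then add 10 mL of the same with freshly diluted peroxide. Start with 200 µM for 5 minutes at 37 °C. Avoid treating in growth medium, because pyruvate and serum consume peroxide. Include a buffer-only dish and a positive control given 0.5 mM diamide for 10 minutes.

To harvest, aspirate and immediately add ice-cold PBS with 50 mM fresh NEM for 5 to 10 minutes. This stops disulfides from forming or shuffling during lysis. If cells float, spin them down and keep them. Scrape into about 200 µL of 50 mM HEPES at pH 7.0, 150 mM NaCl, 1% SDS, 1 mM EDTA, 50 mM NEM and protease inhibitors. Leave for 15 minutes at room temperature, sonicate, clear and measure protein by BCA. Keep DTT and mercaptoethanol out until you reduce the lane between dimensions, and store aliquots at -80 °C.

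Before committing to diagonals, run a small pilot with 0, 50, 200 and 1,000 µM on an ordinary nonreducing gel and blot for peroxiredoxin 2. More dimer confirms that treatment worked, although high doses can return it to monomer through hyperoxidation. It dimerizes readily even in high glucose, so compare the media on the diagonals themselves. Heavy dimer in untreated cells suggests poor blocking, which 10 µg/mL catalase in the NEM wash helps prevent.

Run treated and control diagonals together and use an MS-compatible silver or fluorescent stain, looking for new spots below the diagonal. If only diamide gives spots in either medium, raise the peroxide toward 1 mM or enrich the cytosolic fraction.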